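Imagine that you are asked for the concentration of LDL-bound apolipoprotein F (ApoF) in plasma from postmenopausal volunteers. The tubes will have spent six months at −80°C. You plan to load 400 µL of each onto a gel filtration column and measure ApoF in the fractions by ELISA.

1. What would the LDL fractions alone miss?

Going by bench experience, they would miss about a fifth now, and most after prolonged storage.

2. Which samples would avoid this?

Fresh plasma would, as would plasma frozen for up to two months.

3. What should you do with these tubes?

Also measure the new 96 kDa peak, which likely holds ApoF shed from LDL. Total concentration times fraction volume across that peak and the LDL peak, divide by 0.400 mL, and report the answer as an estimate.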